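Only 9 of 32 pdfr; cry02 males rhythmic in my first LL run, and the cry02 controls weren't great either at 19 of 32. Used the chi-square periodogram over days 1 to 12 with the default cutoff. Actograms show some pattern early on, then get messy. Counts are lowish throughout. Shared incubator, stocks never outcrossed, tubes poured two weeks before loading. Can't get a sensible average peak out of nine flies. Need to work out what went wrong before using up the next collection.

My best bet is that the rhythms damp out and my twelve-day window buries them. Weak LL rhythms are plausible for pdfr; cry02, but low counts and poor controls also point to dried-out food. Next come disturbances or uneven light in the shared incubator, then genetic background.

I can separate these without using any flies. I'll remove dead and dying animals, then compare days 1 to 6 with days 7 to 12, using 30-minute bins and Lomb-Scargle alongside the actograms. If rhythms fade while counts hold, that suggests damping. Falling counts in both genotypes and shrunken food implicate the tubes, while simultaneous spikes across channels implicate the incubator. For the average peak, I'll plot each of the first three LL days using all healthy flies, each normalised to its own mean, since choosing only the rhythmic nine biases it.

Next run, I'll use 5% sucrose, 2% agar tubes poured a day or two ahead, males two to five days old, and four days of LD before seven of LL. I'll mix genotypes across monitors, add a light and temperature logger, and book the incubator or use a ventilated box with its own light.

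Spare cry02 males go in first. If roughly 80% are rhythmic, I'll load the doubles. Otherwise I'll try dimmer light, then backcross both stocks into one background for five or six generations. Brightness can move the doubles' peak by hours, so I'll report each peak with its intensity and only pool runs that match.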